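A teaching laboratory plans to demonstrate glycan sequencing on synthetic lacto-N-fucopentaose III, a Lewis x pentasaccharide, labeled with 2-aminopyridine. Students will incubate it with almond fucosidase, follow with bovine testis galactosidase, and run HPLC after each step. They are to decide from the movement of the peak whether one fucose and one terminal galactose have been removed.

A hurried student who applied galactosidase first could miss the galactose, because Lewis x needs its fucose removed beforehand. The planned order takes care of this. A separate difficulty, so far described only qualitatively, affects zebrafish egg glycans assigned a Galβ1-4Gal cap, which can resist both enzymes. Lacto-N-fucopentaose III is a defined compound with no such cap, so no special validation is needed. Run the two digests at normal doses beside an enzyme-free sample, and read the first shift as loss of fucose and the second as loss of galactose.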